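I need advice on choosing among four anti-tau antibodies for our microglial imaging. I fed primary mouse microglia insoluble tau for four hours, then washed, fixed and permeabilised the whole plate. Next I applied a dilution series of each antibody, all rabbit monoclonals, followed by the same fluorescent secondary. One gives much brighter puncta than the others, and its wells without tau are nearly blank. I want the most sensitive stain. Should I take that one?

Yes, take it. Brightness misleads when antibodies accompany tau into living microglia for hours, because Fcγ receptor engagement promotes degradation and the best clearer can leave the dimmest cells. Your antibodies went on after fixation, so they could not alter uptake or breakdown, and all faced the same tau load.

At each dilution, divide the signal per cell in tau-fed wells by that in wells without tau, using identical, unsaturated imaging settings. Choose the antibody and dilution with the highest ratio.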